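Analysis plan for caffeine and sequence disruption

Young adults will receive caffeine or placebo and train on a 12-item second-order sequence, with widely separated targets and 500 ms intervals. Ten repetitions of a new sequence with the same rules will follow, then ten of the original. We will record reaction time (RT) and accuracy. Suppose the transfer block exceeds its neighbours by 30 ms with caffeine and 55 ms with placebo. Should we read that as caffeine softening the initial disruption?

We will plot median correct RT by repetition, alongside the whole-block score, before accepting that reading. In this task, anticipatory gaze can start shifting within about two or three repetitions of the switch or the return. Any matching RT recovery would lower the transfer average and leave slow early return trials in the baseline. The size of such bias is not established, but equal disruption with faster adaptation could produce a smaller score.

For the transfer and return blocks, we will calculate RT in the first two repetitions minus the last two, then subtract the last training block's equivalent to allow for drift. If early trials are meaningfully slower, we will try an initial cost, defined as the first two transfer repetitions minus the last training block's first two. Return repetitions will enter the baseline only once RT levels off. These scores are unvalidated, and we will check split-half reliability before making one primary.

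Given clear early slowing, we will report both scores, and claim reduced initial disruption only if a reliable early score supports it.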